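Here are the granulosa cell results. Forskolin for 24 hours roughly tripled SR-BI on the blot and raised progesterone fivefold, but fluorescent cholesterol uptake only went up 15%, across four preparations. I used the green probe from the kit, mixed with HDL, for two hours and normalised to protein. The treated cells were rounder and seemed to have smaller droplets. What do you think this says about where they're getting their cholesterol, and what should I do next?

My best bet is that your assay underestimates HDL uptake while they're also drawing on stored cholesteryl ester. Smaller droplets fit cAMP activating hormone-sensitive lipase, though rounding, a normal forskolin response, makes size hard to judge.

Check which probe you have. Most kits use NBD-labelled free cholesterol, and the 22-NBD form barely associates with HDL and can enter cells without SR-BI, so a 15% rise doesn't rule out a large receptor contribution. This varies between systems, so test whether your signal falls with SR-BI knockdown before running more preparations. Mixing the probe with HDL also doesn't label the ester core that SR-BI selectively delivers. NBD is brighter in droplets too, so losing them could mask increased uptake. Alternatively, the extra receptor may not be at the surface, or LDL and new synthesis may be supplying the cholesterol.

Next, I'd measure progesterone directly. After forskolin, wash into serum-free medium for four to six hours with no lipoprotein, HDL or LDL at 50 µg protein/mL, each with and without 1 µM BLT-1 or SR-BI knockdown. Include cells without forskolin, and measure free and esterified cholesterol in parallel wells.

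An HDL boost that disappears with SR-BI blockade supports that route. Sustained output without lipoprotein, alongside falling esters, points to stores, while a drop with a statin implicates synthesis. Add 22R-hydroxycholesterol to spare wells to check that inhibitors haven't damaged steroidogenesis itself.

For uptake, switch to HDL reconstituted with BODIPY cholesteryl ester, or commercial DiI-HDL as a simpler proxy, and subtract the signal remaining with fortyfold unlabelled HDL. If that barely rises either, check surface SR-BI by biotinylation.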